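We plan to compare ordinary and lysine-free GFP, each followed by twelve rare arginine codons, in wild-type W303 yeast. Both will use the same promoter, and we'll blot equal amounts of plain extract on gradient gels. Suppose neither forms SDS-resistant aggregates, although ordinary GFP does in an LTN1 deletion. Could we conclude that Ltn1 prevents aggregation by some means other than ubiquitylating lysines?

Your inference needs the modified version to differ from the original in just one way. Changes aimed at one function often damage another that relies on the same components. Immunologists who deplete Sec22b to stop one transport route can also lose a separate population of endosomes, possibly through misrouting, which muddies what the intended route does.

In your comparison, blocking ubiquitylation is the aim, and reduced carrier abundance is the side effect. Lysine-free GFP accumulates less than ordinary GFP, possibly because it misfolds and is degraded. Its lane could therefore lack aggregates without Ltn1 having any second activity, and you would be proposing a mechanism to explain a weak reporter.

Removing lysines does allow aggregation-promoting CAT tails, but with this carrier and stall, aggregates remain undetectable in plain extracts. Repeat the comparison with HA-tagged Protein A ZZ on a hammerhead-cleaved message, retaining both features since either could matter. Make four versions, with and without lysines, each with and without a stop codon before the ribozyme. The stop controls should match in intensity. Then expect the stalled chain with lysines to be largely degraded, and its lysine-free partner to give a conspicuous aggregate smear.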